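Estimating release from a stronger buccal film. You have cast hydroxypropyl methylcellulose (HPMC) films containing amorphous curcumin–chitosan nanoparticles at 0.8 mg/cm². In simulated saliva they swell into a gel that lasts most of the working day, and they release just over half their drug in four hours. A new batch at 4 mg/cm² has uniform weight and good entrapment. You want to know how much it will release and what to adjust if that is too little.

Plan for only a few percent in four hours, which may be fewer milligrams than the weaker film delivers. Square-root scaling, and even assuming unchanged released mass, can overestimate severalfold. The particles probably dissolve faster than drug can leave the gel, so it precipitates inside. The evidence is narrow, so check your own batch.

1. Run both loadings together, and time their complete disintegration in simulated saliva.
2. Estimate sample concentration as measured payload per area × area × fraction released ÷ medium volume. Include low standards and dilute the first samples minimally.
3. Plot both percentage and mass per area. Look for an early plateau or a lower mass from the stronger film.
4. Compare total dose per volume with measured solubility to exclude a saturated medium.

If release has collapsed, recast at 4 mg/cm² in a matrix that disintegrates sooner, such as hydroxypropyl starch, which can release most of the load within four hours. Swapping plasticizers is unlikely to help, and neither is adding a little polyvinyl alcohol or alginate likely to. Recheck content uniformity and storage crystallinity in the replacement.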